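A glowing reporter seems to prove that an engineered enzyme has loaded the unnatural amino acid azido-phenylalanine onto transfer RNA. In tobacco lysate, however, the glow appears without that enzyme, probably through the work of plant enzymes. Success says little about one contributor when another can deliver the same product.

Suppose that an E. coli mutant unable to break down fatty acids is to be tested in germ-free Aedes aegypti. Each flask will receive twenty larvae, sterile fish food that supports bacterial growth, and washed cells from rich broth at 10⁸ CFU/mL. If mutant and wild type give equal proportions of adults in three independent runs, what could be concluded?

This outcome also has two possible providers, so one could fail unseen. Adult emergence corresponds to the glow, the bacterial pathway to the engineered enzyme, and the edible inoculum to the lysate's own machinery. Nutrients made in broth probably carry larvae past the defect, and this dose can hide a large effect altogether. Equal emergence would therefore not show that the pathway is dispensable. Before recording a negative:

1. Repeat from about 10³ CFU/mL on identical rations, confirming that wild type supports development.
2. Measure CFU in water over time and in washed larvae. Fewer adults despite normal counts suggests a metabolic contribution.
3. Keep 10⁸ CFU/mL as the rescue comparison.
4. Confirm any defect by complementation.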